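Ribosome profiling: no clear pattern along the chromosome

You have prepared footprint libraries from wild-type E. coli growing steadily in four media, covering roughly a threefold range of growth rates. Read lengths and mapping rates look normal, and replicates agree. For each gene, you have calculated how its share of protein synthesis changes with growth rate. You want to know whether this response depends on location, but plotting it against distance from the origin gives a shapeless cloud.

Most people would first sequence the libraries more deeply. That reduces counting noise, but each slope still rests on four media from one laboratory. Slopes like these often disagree in sign between studies, and a weak genome-wide trend can vanish or turn around. The most useful remedy is to bring in more conditions from independent work.

1. Find all wild-type, steady-state datasets with a growth range of twofold or greater, from batch or continuous culture. Include proteomics if synthesis and abundance are interchangeable for your purpose. Try to reach several dozen conditions.

2. Put all genes on one reference genome. Divide footprint counts by coding length and protein mass fractions by molecular weight, then scale each sample to sum to one.

3. In each dataset, retain genes seen in half or more of the conditions. Add a pseudocount close to the smallest observed fraction. Run a second version with zeros omitted, since they can control a fit.

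4. Regress ln(fraction) on growth rate for each gene in each dataset, using three or more conditions. Save the slope k and standard error SE. A pooled regression would let offsets between laboratories or instruments imitate growth effects.

5. For genes covered by most datasets, calculate Σ(k/SE²)/Σ(1/SE²) and redraw your plot. Make sure no small dataset has taken over through an accidentally tiny SE.

6. Report how often signs agree, along with the positional trend in each dataset.

7. At several subset sizes, draw conditions at random about 100 times, repeat the fitting and weighting, and graph the correlation with position against size. If it is still gaining strength at full size, you are probably understating it.

The cutoffs and weights are practical defaults, so vary them to see whether your conclusion holds. The result averages across environments and cannot describe one particular nutrient limitation.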